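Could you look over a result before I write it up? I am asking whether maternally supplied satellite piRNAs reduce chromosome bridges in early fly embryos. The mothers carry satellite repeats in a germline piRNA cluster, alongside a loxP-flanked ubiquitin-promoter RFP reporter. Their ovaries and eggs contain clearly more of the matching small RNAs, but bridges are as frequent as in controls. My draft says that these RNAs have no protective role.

Hold that claim until you have tested mothers without the reporter. Its strong promoter could alter the handling of cluster transcripts, so that plentiful RNAs are nevertheless inactive. Support for this is narrow and the mechanism unproven, but checking takes only a few crosses.

1. Introduce Cre, collect RFP-negative chromosomes, and then remove Cre. Check for reporter loss and satellite retention by PCR.
2. Score bridges in embryos of parental, reporter-bearing, and reporter-free mothers in a common background. The last group decides the question.
3. Sequence small RNAs from those same genotypes and examine the host cluster's output. An unmarked empty insertion controls for changes there.
4. Boost the native satellite's RNAs independently. Kipferl loss is a candidate, provided replicated sequencing confirms the increase in your mothers' ovaries and eggs. It changes other repeats too, so it can only support the insertion result.

Protection that emerges after excision, with agreement from the native locus, suggests that the reporter concealed it. Continued bridging despite elevated RNAs argues against protection only at that dose in that background.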